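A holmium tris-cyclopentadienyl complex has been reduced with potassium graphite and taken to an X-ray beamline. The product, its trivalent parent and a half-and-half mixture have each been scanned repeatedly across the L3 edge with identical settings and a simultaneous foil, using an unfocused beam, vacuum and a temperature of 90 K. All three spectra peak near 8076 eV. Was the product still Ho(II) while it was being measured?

Begin with the origin of the peak. This white line arises when 2p electrons are excited into empty 5d levels. An added compact 4f electron screens the core strongly and lowers the line by 7–8 eV. Here, however, reduction gives 4f¹⁰5d¹, and the diffuse 5d electron lowers it by only about 0.5 eV. Intact product must therefore look almost oxidized.

Shape supplies the missing information. Write the parent's spectrum as μ(III) = W(E) + S(E), where W is the main edge and peak, and S is a faint shoulder near 8073 eV. Reduction removes the shoulder, leaving μ(II) ≈ W(E + δ), with δ ≈ 0.5 eV. The shoulder may be a 2p→5d transition that moves under the peak, though that assignment is tentative.

To isolate it, approximate S as A exp[−(E − E₀)²/(2σ²)]. Its second derivative at E₀ is −A/σ², so a small but narrow bump produces a distinct minimum. Since absorption is additive, a parent fraction x gives

d²μ/dE² ≈ (1 − x)W″(E + δ) + xW″(E) + xS″(E).

The shoulder term is full strength in the parent, halved in a 1:1 mixture and zero in pure product.

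The procedure follows. Align the scans by the foil, normalize them and differentiate twice on one grid. Smoothing broadens the bump and flattens its minimum, so use the lightest setting that reproduces the parent's shoulder, and apply it throughout. Locate the parent's extra minimum 2–3 eV below its maximum, distinct from the white line's own minimum. If the product lacks it while both references show it at comparable noise, the product is predominantly divalent. Compare early and late scans for ingrowth.

Finally, verify δ from the points where dμ/dE = 0, expose the product to air and remeasure. The peak should reach the trivalent position, although decomposition need not regenerate S. No detection limit is established, so do not quote x without measuring a mixture series.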